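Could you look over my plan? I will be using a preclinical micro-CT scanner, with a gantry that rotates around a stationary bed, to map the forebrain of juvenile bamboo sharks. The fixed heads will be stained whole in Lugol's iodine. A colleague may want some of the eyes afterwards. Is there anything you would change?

Yes, I would plan around the lenses. They soak up iodine and can cause artefacts whether the gantry or the specimen turns, though the case for this is anecdotal, from your species and goldfish.

Where nobody needs the eyes, extract the lenses before staining, retaining the eye cups. For your colleague's heads, or irreplaceable ones, first scan a stained spare intact, remove its lenses, and immediately repeat the identical scan. If the forebrain is unaffected, leave those eyes alone. If artefacts there vanish, take your maps from heads you can dissect.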